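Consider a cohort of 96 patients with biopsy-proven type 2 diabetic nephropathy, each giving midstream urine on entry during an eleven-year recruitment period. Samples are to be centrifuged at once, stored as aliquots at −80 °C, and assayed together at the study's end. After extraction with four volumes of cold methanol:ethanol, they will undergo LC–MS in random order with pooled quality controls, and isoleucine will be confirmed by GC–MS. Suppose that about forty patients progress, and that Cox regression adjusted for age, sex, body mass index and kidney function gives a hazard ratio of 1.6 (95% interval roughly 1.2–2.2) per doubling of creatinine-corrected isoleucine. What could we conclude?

My first thought is that freezer time will differ by up to eleven years, and the oldest samples will come from the patients followed longest. To create this association, storage would have to shift isoleucine substantially, and entry date would also have to track progression rate, since Cox regression already accommodates unequal follow-up. Isoleucine is a chemically robust amino acid, and prompt centrifugation and aliquoting at −80 °C leave little opportunity for bacterial metabolism or freeze–thaw damage. Creatinine is also stable. I would expect drift to be small beside a doubling, while the randomised run keeps instrument drift separate from sample age.

I also wonder whether isoleucine reflects disease severity that the model misses. Poor glycaemic control raises branched-chain amino acids, and tubular injury accompanying heavy proteinuria can increase their excretion. Either could explain part of the association, which would limit claims about added predictive value without making the association false.

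I would conclude that higher creatinine-corrected urinary isoleucine at entry is associated with faster progression, by about 60% in hazard per doubling, independently of age, sex, body mass index and kidney function. Forty events leave the size imprecise, and storage is an unlikely explanation. It is a credible candidate marker, though causation and value beyond albuminuria and HbA1c remain unshown.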